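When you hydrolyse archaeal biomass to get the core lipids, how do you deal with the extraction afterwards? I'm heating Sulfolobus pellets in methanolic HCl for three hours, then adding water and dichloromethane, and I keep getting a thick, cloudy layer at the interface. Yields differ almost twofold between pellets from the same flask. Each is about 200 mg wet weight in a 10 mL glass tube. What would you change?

I'd use less biomass and centrifuge at every extraction. That layer is most likely denatured protein and cell debris, which traps a variable share of your lipid.

1. Freeze-dry the pellets and weigh out 10 to 20 mg, since wet weights are unreliable.
2. Hydrolyse in 2 mL of roughly 1.2 M methanolic HCl at 70 °C for three hours, with a tight PTFE-lined cap. Disperse clumps by sonication first.
3. Cool, add C46 standard and 2 mL dichloromethane, and sonicate while it is still one phase. Spin down the debris and transfer the liquid before adding any water.
4. Extract the residue with another 2 mL of 1:1 dichloromethane/methanol, and pool in a larger tube.
5. Add 2.7 mL water, invert gently and spin for five minutes at about 1,000 g.
6. Collect the lower layer and re-extract three times with 2 mL dichloromethane. Wash the pooled extracts with water until neutral, then dry under nitrogen.

If an emulsion persists, replace the water with 5% NaCl.

Try three replicates. If they still disagree, rehydrolyse the residues and part of each extract separately. Extra core lipid from the residue points to poor extraction, while an increase in the extract means incomplete hydrolysis and calls for longer heating.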